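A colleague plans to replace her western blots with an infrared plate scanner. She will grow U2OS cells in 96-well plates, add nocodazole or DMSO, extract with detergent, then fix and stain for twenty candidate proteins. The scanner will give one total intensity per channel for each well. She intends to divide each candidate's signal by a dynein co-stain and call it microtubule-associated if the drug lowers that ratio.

The denominator will create false hits. Nocodazole increases dynein in extracted U2OS cells as tubulin declines, so an unchanged candidate will seem to drop. Dynactin, BICD2 and LIS1 also increase, meaning that even correctly normalised wells miss relevant proteins if only losses count.

She should normalise to a histone and use tubulin with MAP4 to confirm drug action. Well totals cannot reveal what holds a protein, so she also needs microscopy of both treatments, before and after extraction. Approve the plan with those changes, and require images before any candidate is accepted or dropped.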